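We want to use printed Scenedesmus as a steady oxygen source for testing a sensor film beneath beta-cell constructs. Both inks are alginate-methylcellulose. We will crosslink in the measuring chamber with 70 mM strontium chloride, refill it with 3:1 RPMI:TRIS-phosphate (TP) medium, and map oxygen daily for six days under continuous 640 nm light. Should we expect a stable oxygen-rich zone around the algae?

Round-the-clock lighting might alarm anyone who has seen white light kill beta cells, but 640 nm lies within the suitable red range.

I'm more interested in the refill, which exposes newly crosslinked cells to a medium largely unlike their own, with nothing in between. Survival can depend on that sequence even when each ingredient seems harmless, and the cost may emerge slowly. In your chamber, the cells at risk are the very source you are treating as constant. The oxygen-rich zone may fade or never develop, and you could mistake that for a drifting or insensitive film.

Printed Scenedesmus can die over several days when RPMI-based medium directly follows strontium. Five minutes in TP averts this, although the mechanism hasn't been identified. After ten minutes of crosslinking, empty the chamber and immediately fill it above the constructs with TP, prepared with 0.75 g/L sodium nitrate replacing ammonium chloride. Even protected algae may take four to seven days to reach full photosynthetic yield, so don't assume constant output. Flushing TP briefly through the chamber won't be enough: let it stand for five minutes, then add the blend.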